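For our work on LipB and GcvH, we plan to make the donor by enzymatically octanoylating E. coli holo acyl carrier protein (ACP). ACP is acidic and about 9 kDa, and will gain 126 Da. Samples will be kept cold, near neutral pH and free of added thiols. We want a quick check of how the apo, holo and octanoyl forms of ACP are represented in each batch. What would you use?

The obvious concern is losing the thioester during handling, but cold, neutral, thiol-free conditions take care of that.

A light group on a small acidic protein does call for thought, because such proteins bind SDS poorly and migrate in ways that mass fails to predict. His-tagged E. coli GcvH, for example, unexpectedly runs faster on 12% SDS-PAGE once octanoylated, making that the gel to choose for it. But that unexplained shift is a finding about GcvH, and the species you need to separate are all forms of ACP, for which native PAGE is the established method.

Go ahead with the usual native gel. Load samples unheated in buffer without SDS, put apo, holo and octanoyl-ACP standards alongside, and identify each band by its matching standard.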